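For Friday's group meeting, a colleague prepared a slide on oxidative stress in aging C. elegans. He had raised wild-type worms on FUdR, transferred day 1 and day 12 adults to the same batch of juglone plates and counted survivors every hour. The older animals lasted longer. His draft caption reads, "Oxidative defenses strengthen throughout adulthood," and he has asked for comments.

Sharing a plate batch was sound, but two ages cannot support "throughout." Juglone resistance can start low, peak around day 3 and then fall while remaining above its day 1 level. His older worms may be well into decline.

He should rerun with days 1, 3, 5, 8 and 12 exposed together, noting hours since the last molt. Each age needs at least three biological replicates of twenty worms, and loss should be measured from whichever age does best. Published support for the reversal comes from a single lab, and early age trends conflict elsewhere, so his own series must settle the shape.

"Defenses" also goes beyond the data. Faster-feeding young worms might take in more juglone, although this is untested. Real strengthening is possible too, since resistance to severe peroxide can rise even with impaired feeding. He should compare rankings under heat and 2–4 mM paraquat, and assess pumping and dye permeability.

For now, the caption should read, "Day 12 adults outlasted day 1 adults in this juglone assay."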